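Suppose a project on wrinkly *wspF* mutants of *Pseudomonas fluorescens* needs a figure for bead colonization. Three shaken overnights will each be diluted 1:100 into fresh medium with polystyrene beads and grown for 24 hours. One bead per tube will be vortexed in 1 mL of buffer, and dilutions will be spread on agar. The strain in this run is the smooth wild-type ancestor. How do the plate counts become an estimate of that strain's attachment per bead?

Follow the cells from the bead to the plate, and then reverse the arithmetic.

1. Vortexing releases N colony-forming units (CFU) from the bead into a buffer volume V. Their concentration is N/V.
2. Diluting the suspension by a factor D lowers the concentration to N/(V × D). For a thousandfold dilution, D is 1,000.
3. Spreading a volume v delivers N × v/(V × D) units to the agar. Each gives one colony, so this is the expected colony count, C.
4. Rearranging gives N = C × D × V/v. If 0.1 mL of a thousandfold dilution gave 80 colonies, the 1 mL harvest would contain 800,000 CFU.
5. Assigning N to a strain requires that the counted colonies represent that strain.

The fifth step is the one that can fail when the culture starts from a wrinkly mutant. Going by bench observation of one clone of unmeasured starting purity, a shaken *P. fluorescens wspF* culture can yield roughly a third smooth colonies. C is then the sum of wrinkly and smooth counts, and assigning all of it to the mutant is unsafe. Such cultures need both types counted in the inoculum and in the harvest.

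This run, however, uses the smooth ancestor. One proposed source of the unexpected colonies is suppression of the wrinkly phenotype, and the ancestor has no *wspF* defect to suppress. The other is smooth cells carried in a wrinkly stock and overrepresented because wrinkly cells clump, and no wrinkly stock enters these tubes. Smooth colonies are exactly what this experiment sets out to count.

The ordinary calculation therefore applies. Count all colonies, calculate C × D × V/v for each of the three beads, and report the mean and standard deviation as the ancestor's CFU per bead.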